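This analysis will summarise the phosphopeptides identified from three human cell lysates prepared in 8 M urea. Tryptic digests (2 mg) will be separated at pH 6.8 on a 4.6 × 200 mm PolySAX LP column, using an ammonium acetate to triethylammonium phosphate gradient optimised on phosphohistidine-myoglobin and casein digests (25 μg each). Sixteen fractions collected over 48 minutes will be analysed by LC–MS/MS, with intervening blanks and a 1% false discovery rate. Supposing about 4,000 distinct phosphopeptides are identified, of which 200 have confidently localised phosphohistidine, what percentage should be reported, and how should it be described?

Let's start with what the instrument sees: an extra 80 Da on a peptide, plus fragments that place it on a residue. Phosphoserine, phosphothreonine and phosphotyrosine add the same mass, so with no phosphohistidine present we would still get some histidine assignments from ambiguous spectra. The 1% false discovery rate does not control that localisation error. To explain all 200, though, about one in twenty phosphopeptides would have to be misassigned to histidine and still pass the localisation filter. With fragments bracketing the sites, we would expect errors to trim the count without erasing it. Searching alanine as a decoy acceptor would estimate that background.

Next we ask what could hide the signal. Lysate peptides might compete for the column, or phosphohistidine might decay more than it did in the standards. But 2 mg is a reasonable load for a column this size, urea suppresses phosphatases, and pH 6.8 avoids acid hydrolysis during fractionation. Some loss is still likely, particularly during acidic LC–MS, and acidic unmodified peptides will compete for sequencing time. That would matter if we were estimating cellular abundance, but our numerator and denominator both count what was actually identified.

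So we report 200/4,000, or 5%, and write: "Of approximately 4,000 distinct phosphopeptides identified across three lysates by strong anion exchange at pH 6.8 and LC–MS/MS, 200 (about 5%) contained confidently localised phosphohistidine." We give the localisation threshold alongside it and describe it as a share of identifications by this workflow, which does not measure site occupancy or the share of cellular phosphorylation.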